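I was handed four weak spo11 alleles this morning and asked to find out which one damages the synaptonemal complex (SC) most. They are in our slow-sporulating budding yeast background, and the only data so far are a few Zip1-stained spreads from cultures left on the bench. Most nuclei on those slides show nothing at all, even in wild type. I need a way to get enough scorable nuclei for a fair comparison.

The amount of SC in a weak spo11 mutant depends on how long its cells have spent in prophase, probably because breaks keep accumulating. That rules out my first thought, which was to delete NDT80 and let nuclei pile up. After a long arrest, an allele that normally gives rare scraps of SC can show some in almost every nucleus, while another hardly improves. I could get the order wrong even with identical treatment, and wild type would give me no warning because its recombination barely moves.

So I will make isogenic homozygous diploids with NDT80 intact and no other prophase block. The bench cultures must go too, since many of these alleles worsen in the cold. Everything will sporulate at 31.5°C.

Each strain needs a pilot time course to show when Red1-positive nuclei and SC peak. Around 15 hours is a sensible place to look in a slow background, but I will harvest each at its own peak.

Red1 solves my problem of empty nuclei. It builds up during prophase and is gone by the first division, so I can co-stain for Red1 and Zip1 and choose at least 100 nuclei per sample by Red1 alone. If they are sparse, I will just scan more slides.

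I will call zero or one Zip1 line no SC, because a polycomplex can pass for a line. Two or more lines will be partial, and lines throughout the nucleus will be full. My two numbers will be (partial + full) / Red1-positive nuclei and full / (partial + full).

Before trusting the order, I want to see it hold at adjacent time points and roughly follow crossing over in unarrested cells at 31.5°C. I will use a physical assay or spo13 dyads, since picking fully viable tetrads can roughly double a severe mutant's apparent crossing over.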